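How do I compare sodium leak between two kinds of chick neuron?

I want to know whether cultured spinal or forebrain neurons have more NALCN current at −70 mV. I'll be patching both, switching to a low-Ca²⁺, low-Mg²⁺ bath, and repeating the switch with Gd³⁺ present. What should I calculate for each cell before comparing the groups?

Ranking them by the response at −70 mV could mistake a difference in other currents for a difference in NALCN. In mouse neocortical cultures, this response is small at rest and reverses around −60 mV, perhaps because an outward current opposes NALCN. You'll need to check each chick population for that behaviour.

Add 1 µM TTX and collect steps from −100 through −50 mV in every bath. At each voltage, subtract the switch's effect in Gd³⁺ from its effect without Gd³⁺. A straight line aiming at zero near 0 mV lets you use the resting value.

If you see much more negative reversal or time-dependent outward current, take 70% of the −100 mV value, reflecting the smaller driving force at rest. This presumes NALCN alone, at fixed conductance, so the real current could be larger or smaller. Check that current divided by voltage levels off at your most negative steps, with no inward decay. Monitor seals and confirm by knockdown.

Show net and scaled values for both populations, and withhold the ranking if either fails those checks.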